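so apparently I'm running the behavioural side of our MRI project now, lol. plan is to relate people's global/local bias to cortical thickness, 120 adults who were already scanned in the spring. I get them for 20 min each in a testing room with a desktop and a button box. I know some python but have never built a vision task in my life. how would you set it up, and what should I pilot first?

I'd use a Kimchi and Palmer similarity task, because anatomy calls for a stable trait score and the usual Navon letter RT differences retest poorly, even when consistent within a session.

1. In PsychoPy Builder, briefly show a target, such as a triangle made of squares, then two options, one matching its outline and one its elements. Ask which looks more similar on first impression.

2. Run about 48 trials, balancing sides and fixing viewing distance. Score the proportion of global choices. Interleave 32 catch trials where only one option matches, half at each level. If you also want a speed measure, take their median correct local minus global RT, which may be similarly stable.

3. Pilot button logging and score spread on ten people. If nearly everyone chooses global, use fewer, larger elements.

4. Retest about 30 unscanned volunteers after two weeks, hoping for 0.7. Judge both scores on that, since split-halves from few trials can undersell them.

Preregister a few regions and adjust for age and sex, since 120 people only reliably detects correlations above about 0.25.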